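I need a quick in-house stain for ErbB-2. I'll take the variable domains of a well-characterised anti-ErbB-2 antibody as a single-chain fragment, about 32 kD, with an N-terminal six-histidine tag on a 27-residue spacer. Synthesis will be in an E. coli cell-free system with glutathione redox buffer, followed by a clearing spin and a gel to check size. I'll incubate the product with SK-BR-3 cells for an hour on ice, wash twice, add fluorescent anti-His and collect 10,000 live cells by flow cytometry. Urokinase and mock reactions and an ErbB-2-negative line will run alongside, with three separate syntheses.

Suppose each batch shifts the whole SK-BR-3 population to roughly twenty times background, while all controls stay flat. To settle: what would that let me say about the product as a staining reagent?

A single-chain fragment binds when its heavy and light variable domains fold and pair to rebuild the parent antibody's binding site, and the glutathione buffer helps each domain form its internal disulfide. In this assay, a cell lights up only if the fragment stays bound through two washes and its histidine tag is accessible to the detecting antibody. Working on ice limits internalisation, and gating on live cells excludes sticky dead ones, so the signal reports surface binding.

The N-terminus lies fairly near the binding loops, so could the tag get in the way? To spoil the stain, it would have to weaken binding enough that little fragment survived the washes. A 27-residue spacer gives the tag plenty of room, and, more decisively, every fragment I detect carries the tag. A twentyfold shift would therefore show that the tagged form binds well enough. Any modest loss of affinity wouldn't change that, so I'd have no reason to move or remove the tag.

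The flat mock reaction would exclude signal from the extract or anti-His alone, and the flat urokinase reaction would show that an unrelated product made the same way doesn't stain. The negative line would argue against general stickiness and, together with the parent antibody's known specificity, point to ErbB-2 as the target. A shift of the whole population is what I'd expect from SK-BR-3, which strongly overexpresses the receptor.

I could therefore say that the system reproducibly makes soluble, active fragment that specifically stains surface ErbB-2 on live SK-BR-3 cells, at about twenty times background across three batches. I can use it straight after the clearing spin, with fluorescent anti-His, to distinguish ErbB-2-high from negative cells by flow cytometry.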